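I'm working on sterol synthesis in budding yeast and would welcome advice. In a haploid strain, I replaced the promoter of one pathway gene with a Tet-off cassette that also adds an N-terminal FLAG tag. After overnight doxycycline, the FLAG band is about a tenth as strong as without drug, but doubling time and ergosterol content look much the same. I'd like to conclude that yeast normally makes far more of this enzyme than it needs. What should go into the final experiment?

The most valuable addition is the strain you started from. Your claim concerns what yeast normally makes, but your no-drug culture expresses a tagged enzyme from a foreign promoter. If that arrangement yields ten times the native amount, doxycycline has simply brought it back to normal. It could also yield less than the native amount, and only a measurement at this gene will tell you.

1. Prepare four sets of cultures: the original strain and the Tet-off strain, each with and without doxycycline. Include independent transformants and at least three biological replicates. Harvest at the same growth phase, even if that means different times.

2. Assay the enzyme without relying on FLAG, which the original strain lacks. Use an antibody to the enzyme or targeted mass spectrometry of peptides common to both forms. If neither is possible, run RT-qPCR inside the untouched coding region, correct for primer efficiency, and acknowledge that transcript may not track protein.

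3. After normalising to total protein or a stable reference transcript, work out the starting level, B = no-drug Tet-off / no-drug original. Then work out the fraction surviving repression, r = drug-treated Tet-off / no-drug Tet-off. Their product, W, is the fraction of the native amount left. Show error estimates for each.

4. Test whether doxycycline alters enzyme level or growth in the original strain, and whether FLAG and the new assay give matching values of r.

5. Measure doubling time and ergosterol in all four sets, allowing enough generations for existing enzyme and sterol to be diluted.

6. Let B and W decide the wording. A B close to one validates your present comparison. A high B, with a defect that doxycycline relieves, points to excess enzyme. A W close to one means spare capacity remains untested and calls for tighter repression or conditional deletion. A low W with normal phenotypes supports your claim under these conditions, though the remaining enzyme may still be essential.

Until then, describe the drop only as relative to the unrepressed engineered strain.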